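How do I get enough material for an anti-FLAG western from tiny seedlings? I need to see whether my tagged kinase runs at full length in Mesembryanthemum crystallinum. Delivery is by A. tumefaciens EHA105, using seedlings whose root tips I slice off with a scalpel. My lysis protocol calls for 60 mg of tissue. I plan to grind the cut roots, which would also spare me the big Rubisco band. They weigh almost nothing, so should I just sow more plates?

Best answer: Grind the cotyledons and put up with the Rubisco. When EHA105 infects young ice plant seedlings, they are the main site of transient expression, and GUS staining shows nothing in roots. Slicing the tip makes more seedlings express without making the cut end express. Extra roots could just give you a well-loaded blank lane, and whole seedlings would probably weaken your band.

I would set it up this way.

1. Use three-day-old seedlings and keep the cut. You can stretch to five days, but do not wait a week for bigger plants, because few will express.
2. Prepare the bacteria in acidic AB-MES with 200 µM acetosyringone, then allow two days of co-cultivation and one of recovery.
3. Give a companion plate intron-containing GUS, preferably in the same strain under your kinase's promoter. Stain entire seedlings and note which organs turn blue. The intron prevents bacteria from making the enzyme. This check matters because the organ pattern has only narrow support.
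4. Find the mass of a cotyledon pair from spares. Seedlings per sample = target mass / mass per pair, so 1.2 mg pairs would mean 50 seedlings for your 60 mg. Around three in four should have expressing cotyledons, though your own stain gives a better estimate. Only a small share of their cells may express, so allow for a faint band.
5. Snip off the cotyledons without any hypocotyl, blot them dry and freeze them at once.
6. Probe for a plant loading control, and run a known FLAG-tagged protein and uninfected cotyledons. Add a bacteria-only lane if your kinase lacks an intron. If the controls work but the kinase is missing, look at the GUS plate before recloning.

Should you need the kinase in roots specifically, A. rhizogenes A4 or A8196 is worth trying. Sample within two days after co-cultivation and verify with the same stain.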